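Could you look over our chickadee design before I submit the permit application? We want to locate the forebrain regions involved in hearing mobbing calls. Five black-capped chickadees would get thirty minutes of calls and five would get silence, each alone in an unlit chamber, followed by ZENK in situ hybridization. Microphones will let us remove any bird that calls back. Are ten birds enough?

Film a pilot under infrared and base your request on the fraction p that stay awake, silent and still. Each group needs about 5/p birds. If half qualify, that means ten for playback alone, and if a quarter do, twenty. Half is only a rough guide from scant zebra finch evidence, so measure it in chickadees.

Your microphones will catch callers, but a bird can hop about in the dark without calling. Movement induces ZENK in the forebrain, and your design would credit that to hearing.

In the main experiment, tally hops, steps and wing movements blind to treatment, starting an hour before the session. Choose a stillness limit from resting controls before examining tissue, and enforce it in both groups. Identify hearing regions from those birds alone, revisiting the footage if anterior striatum or cerebellar lobule VI is induced.

Process the active birds as a separate comparison, and state how many there were, since the remainder may be milder responders. If you later study the entire mobbing response, include them.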